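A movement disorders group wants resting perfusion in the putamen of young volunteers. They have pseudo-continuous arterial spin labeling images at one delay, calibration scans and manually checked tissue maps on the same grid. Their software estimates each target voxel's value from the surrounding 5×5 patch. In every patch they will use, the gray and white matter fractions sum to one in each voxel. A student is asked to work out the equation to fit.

Magnetization adds, so a voxel's difference signal is the sum of its compartments' signals m, weighted by their volume fractions p. For gray matter (GM), white matter (WM) and cerebrospinal fluid (CSF), this gives:

ΔM_i = pGM_i·mGM + pWM_i·mWM + pCSF_i·mCSF

The last term matters beside sulci and ventricles. Labeled water reaches the fluid there and decays slowly, and passing arteries contribute further signal. Dropping the term in those places pushes its signal mostly into mGM, inflating cortical estimates by around a tenth.

In these patches, however, pGM_i + pWM_i = 1, so pCSF_i = 0. Whatever signal CSF carries elsewhere, it contributes nothing here, and the ordinary model follows:

ΔM_i = pGM_i·mGM + pWM_i·mWM

Assume both unknowns are constant across a patch. Stack the fractions into a 25×2 matrix P and the measurements into a vector y. Minimizing the squared residuals yields:

m = (PᵀP)⁻¹Pᵀy

The fractions must vary within the patch to separate the two signals. A CSF column would contain only zeros and make PᵀP singular. The student should fit the usual two tissues and convert mGM to perfusion with the standard single-delay formula.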